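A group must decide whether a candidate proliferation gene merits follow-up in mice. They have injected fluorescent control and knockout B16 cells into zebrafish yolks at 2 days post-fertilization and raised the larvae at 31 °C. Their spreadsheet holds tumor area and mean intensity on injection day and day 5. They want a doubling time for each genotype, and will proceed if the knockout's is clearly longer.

A doubling time from these two images could mistake faster removal for slower division, sending the wrong gene forward. The reason follows from how the signal arises.

Each cell contributes fluorescence, so define B as projected area × mean intensity, summed over primary and secondary sites. Confirm with known injected numbers that B is proportional to cell count in both genotypes. If cells divide at rate g and disappear at rate d, then

dB/dt = [g(t) − d(t)]B.

Integrating shows that ln[B(T)/B(0)]/T is the average of g − d. Two images cannot separate the terms or reveal when they changed.

Both terms depend on location. Yolk burden can therefore grow, stay level, or decay in cells that flourish elsewhere. So first pilot yolk alongside the perivitelline space, matching cells and temperature.

Both also depend on time. B16 at 31 °C can reach roughly 1.7-fold by day 3, or 2.5-fold for fibrin-selected tumor-repopulating cells, before loss dominates at 5 to 6 days post-fertilization. Not every lab finds this shape. Check by imaging daily and plotting 100 × B(t)/B(0) against both age and time since injection.

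If a peak exists, fix its day for the main comparison and factor the endpoint:

B(final)/B(0) = [B(peak)/B(0)] × [B(final)/B(peak)].

The first factor is net growth and should guide the mouse decision. The second is persistence. With no peak, report the unfactored ratio as net change.

To probe a fall, compare a tolerated dexamethasone dose with vehicle. The drug prevents the B16 drop, which implicates host immunity without demonstrating T-cell rejection. Failed rescue calls for checks of drug potency, larval condition, and reporter loss.

Because summing discards location, count distant foci separately. To isolate vessel exit, inject pericardially and measure extravasated area over total tail tumor area at 12 hours, when division has contributed little.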